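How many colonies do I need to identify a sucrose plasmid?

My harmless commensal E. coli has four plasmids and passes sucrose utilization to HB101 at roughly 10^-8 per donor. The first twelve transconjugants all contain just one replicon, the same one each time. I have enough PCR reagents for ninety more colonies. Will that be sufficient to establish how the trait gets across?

Spend those ninety on three counterselectable recipients: thirty each from HB101, DH5α and a non-K-12 strain, mated in parallel with shared donor cultures. At your frequency you may be catching transpositions or fusions, and even two recA⁻ strains can yield different ones. Extra HB101 colonies cannot remove that bias. Reports vary between labs, so score each recipient separately to see whether yours differ.

Afterwards, transform every product type into the same plasmid-free strain and cross again, using both a shared recipient and the original. Much faster transfer suggests that rearrangement was the bottleneck.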